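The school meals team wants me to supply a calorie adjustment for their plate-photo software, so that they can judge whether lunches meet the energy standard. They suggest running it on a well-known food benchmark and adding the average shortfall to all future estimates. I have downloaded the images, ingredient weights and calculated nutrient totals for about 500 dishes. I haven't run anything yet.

That adjustment would inherit whatever is wrong with the benchmark. The calories come from recorded weights, so an extra digit or two on some dressing would look like underestimation by the software. With k of n dishes overstated by E, the apparent shortfall grows by kE/n. If just three were 7,000 kcal too high, I'd be crediting every child with 42 kcal that was never served.

I'll go through the labels first, then. I need quartiles, standard deviations and extremes for each split, followed by a comparison of every ingredient with normal portions. I also need to add up the ingredients, since a sensible plate mass can sit beside a corrupt entry.

For anything flagged, I'll open the photograph. Clear decimal slips get fixed and their nutrients recomputed. Big helpings that are real remain, and records beyond repair come out of the corrected copy. I'll keep a log.

Then I'll run the software once and report bias, mean absolute error and bias ± 1.96 SD of the differences against both copies, with counts of edits and exclusions. Any adjustment should come from the corrected copy. I can't tell how much this matters until I compare them, and if the labels prove sound, one scoring will do.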